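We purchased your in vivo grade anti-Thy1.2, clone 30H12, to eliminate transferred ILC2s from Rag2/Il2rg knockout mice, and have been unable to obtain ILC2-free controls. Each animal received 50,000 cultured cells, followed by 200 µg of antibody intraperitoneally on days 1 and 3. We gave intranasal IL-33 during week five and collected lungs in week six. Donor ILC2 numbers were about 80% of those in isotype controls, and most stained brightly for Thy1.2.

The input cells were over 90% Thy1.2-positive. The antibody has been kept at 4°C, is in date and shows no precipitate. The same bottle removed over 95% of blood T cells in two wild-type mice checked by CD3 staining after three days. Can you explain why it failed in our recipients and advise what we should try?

The likeliest explanation is that some ILC2s survived the two early doses, then expanded after the antibody cleared, helped by the empty niche and IL-33. Your wild-type test shows that the bottle is active, and bright Thy1.2 staining argues against antigen loss.

Initial killing may also have been poor. Lung ILC2s are harder to deplete than blood T cells, and these hosts lack NK cells, although they retain phagocytes.

- For truly ILC2-free controls, use recipients given vehicle instead of cells, with the same IL-33 treatment. This strain has no endogenous ILC2s.
- If you need depletion after transfer, try 200 µg intraperitoneally every three to four days through IL-33 treatment until harvest, with matched isotype controls. Expect a reduction rather than complete removal.
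- To distinguish the causes, count lung donor cells around day 7 in three mice per group. Low counts indicate later rebound, while unchanged counts indicate poor killing. Gate without Thy1.2, using a congenic marker or lineage-negative, GATA3+, ST2+ cells, because bound 30H12 can mask staining and mimic depletion.

If the cells persist despite being coated, which anti-rat IgG2b staining will reveal, more antibody is unlikely to help. Donor ILC2s expressing the diphtheria toxin receptor would then allow timed removal without relying on host effector cells.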